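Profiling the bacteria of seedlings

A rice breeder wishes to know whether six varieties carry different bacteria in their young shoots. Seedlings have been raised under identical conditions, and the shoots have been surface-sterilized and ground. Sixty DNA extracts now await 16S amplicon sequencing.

Organelle genes in such extracts overwhelm universal primers. Begin by sequencing trial libraries made with chloroplast-discriminating V5–V7 primers and size-selected to exclude the longer mitochondrial amplicon. This check is essential because outcomes differ among laboratories, with host reads ranging from negligible to over nine-tenths.

Where they remain abundant, supplement the first PCR with blocking oligos that carry 3′ C3 spacers and match the host's organelle rRNA genes but not bacterial ones. Let the trial determine the targets. One mitochondrial blocker may be enough, whereas tissues yielding both organelles can gain roughly twentyfold in bacterial share from blocking both.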